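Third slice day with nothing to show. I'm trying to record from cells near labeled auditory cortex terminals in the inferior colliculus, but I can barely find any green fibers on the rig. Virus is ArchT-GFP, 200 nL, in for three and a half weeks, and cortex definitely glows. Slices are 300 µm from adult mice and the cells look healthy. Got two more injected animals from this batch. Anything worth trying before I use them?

Yes, stain for GFP before using another mouse. The fibers may well be there, since native ArchT-GFP in thin axons is hard to see through 300 µm of adult colliculus.

1. Fix any leftover slices in 4% PFA, resection if possible, and stain with anti-GFP at about 1:1000 and a far-red secondary. Plentiful fibers mean the problem is visibility on the rig. If you kept nothing, save the next animal's slices.
2. Give the remaining mice until six to eight weeks, because distant terminals fill well after cortex glows.
3. Check that the injection reached layer 5 of auditory cortex, the main source of this projection. Labeling in the medial geniculate is reassuring, but can come from layer 6. If layer 5 was missed, reinject deeper.
4. Search the ipsilateral dorsal and external cortex of the colliculus, as the central nucleus gets much less input. Use 40x, a dark room and long, binned camera exposures.

You needn't see fibers to record. Patch in those regions with 0.2% biocytin and confirm nearby terminals afterward.

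Also, ArchT only suppresses release, so light may show little unless you are driving the input. If you want to find connected cells, inject ChR2 next time, adding a little cytosolic tdTomato virus to make the terminal field easier to see.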